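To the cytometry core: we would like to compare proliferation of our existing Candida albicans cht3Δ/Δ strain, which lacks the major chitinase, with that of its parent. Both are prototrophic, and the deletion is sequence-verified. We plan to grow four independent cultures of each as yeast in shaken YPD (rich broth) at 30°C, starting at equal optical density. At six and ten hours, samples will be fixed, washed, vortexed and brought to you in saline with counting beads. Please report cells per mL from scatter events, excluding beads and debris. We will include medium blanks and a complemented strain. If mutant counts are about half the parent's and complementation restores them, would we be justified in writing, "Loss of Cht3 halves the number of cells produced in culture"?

The statement requires a twofold difference in scatter events to reflect a twofold difference in cells. Nutritional markers are unlikely to interfere because both strains are prototrophic and grown in rich medium. Sequence verification and complementation address the genotype, beads correct for the volume analyzed, and blanks identify medium background. YPD at 30°C favors yeast growth, limiting complications from hyphae.

What remains is whether one event represents the same number of cells in each strain. Chitinase digests the septal chitin that joins mother and daughter after cytokinesis. Cells lacking Cht3 can therefore finish dividing yet remain attached in chains or clusters. Vortexing cannot be relied on to break a shared wall, particularly after fixation, and the cytometer records each attached group as one event.

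The extent of attachment in these samples is unmeasured, but little is needed. If the parent averages 1.3 cells per event and the mutant 2.6, identical cell concentrations give exactly half as many mutant events. Complementation would restore separation and hence the event count, so rescue is expected whether or not proliferation has changed. Replicate cultures and both time points could reproduce the same bias. Gating on single cells would worsen it by discarding more of the mutant, and optical density would not settle the matter because clustering also alters light scattering.

The proposed result would thus show that loss of Cht3 halves the number of countable particles, and it would not justify the sentence about cells produced.

Keep the culture design, but examine an aliquot of each final, vortexed sample by microscopy with a wall stain such as calcofluor white. Count the cells in a few hundred particles, using one rule for buds across all three strains, and multiply mean cells per particle by events per mL from a gate that includes clusters. Write that loss of Cht3 halves cell production only if the twofold difference remains in those corrected counts.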